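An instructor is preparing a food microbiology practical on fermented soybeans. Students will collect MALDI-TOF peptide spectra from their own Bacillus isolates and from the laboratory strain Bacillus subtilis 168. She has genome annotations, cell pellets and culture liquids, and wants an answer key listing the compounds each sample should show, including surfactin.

A peak requires genes, working biosynthesis, suitable growth conditions and recovery in the sampled fraction. A cluster establishes only the first. Strain 168 has surfactin genes, but its activating enzyme, Sfp, is defective, and some type strains also lack their expected lipopeptides. The key must therefore come from measuring each strain and confirming peaks by fragmentation. Since failed extraction also removes peaks, run a proven surfactin producer in parallel. Since compounds partition, with pumilacidins mainly on cells and bacillibactin mainly in liquid, examine both fractions across media and times before writing "not detected."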